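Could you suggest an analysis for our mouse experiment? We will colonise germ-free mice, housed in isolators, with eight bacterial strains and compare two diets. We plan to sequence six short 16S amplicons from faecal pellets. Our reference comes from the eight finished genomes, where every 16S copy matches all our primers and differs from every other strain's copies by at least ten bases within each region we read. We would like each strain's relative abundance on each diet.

Your mice will carry eight known strains, and those strains differ by at least ten bases in every region you read. Each read can therefore be assigned straight to a strain.

Short amplicons leave identities unresolved when several candidates are identical over the sequenced bases. That is common in a large unclustered database, even with most of the gene covered. Here the candidates are fully known, all of them amplify, and no two strains share a sequence in any region. The usual analysis is right.

1. Separate the reads by sample index, then assign them to regions by primer. Trim off the primers and apply your normal quality filter.

2. Denoise each region and remove chimeras, as in any amplicon run.

3. Build the reference for each region from the eight genomes. Include all 16S copies and label each with its strain, so that variants from one genome are counted together.

4. Match the denoised sequences to that reference, and sum the reads for each strain within each region and sample.

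5. Divide each strain's count by its number of 16S copies, which you can read from its finished genome. This stops a strain with many copies from appearing more abundant for that reason alone.

6. Convert the corrected counts to proportions within each region, then average the six proportions for each strain. Working with proportions keeps a region with more reads from dominating the estimate.

7. Compare the diets with your usual model for compositional data, accounting for mice that share a cage and adjusting for the eight comparisons.

Go ahead with the panel as planned, and report a table of eight named strains, with their relative abundances in each mouse and the estimated diet effect for each.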